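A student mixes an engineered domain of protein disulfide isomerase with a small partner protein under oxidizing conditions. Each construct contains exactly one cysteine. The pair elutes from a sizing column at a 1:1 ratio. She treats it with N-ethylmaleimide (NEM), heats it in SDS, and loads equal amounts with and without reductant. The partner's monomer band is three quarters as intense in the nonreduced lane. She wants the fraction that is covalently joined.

Use the ordinary blocked gel, and calculate the fraction directly from the monomer bands.

**Question 1. How much of the partner is linked?**

The fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). Provided staining is in the linear range, this gives 1 − 0.75, or 25%.

**Question 2. When would such a figure be misleadingly low, and does that apply here?**

Trouble arises when an active site has a second, resolving cysteine beside the intermolecular bond. That thiol can apparently hide from NEM in the folded complex and break the bond during unfolding. One would then treat the value as a lower bound and examine a mutant lacking that residue. These constructs have one cysteine apiece, and a linked pair uses both in its disulfide. No thiol remains within it to attack, so no further mutant is needed.

**Question 3. How should she explain the equimolar elution?**

Size exclusion retains sufficiently stable complexes whether or not they are covalent. She should report about one quarter as disulfide-linked and the remainder as noncovalently associated.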